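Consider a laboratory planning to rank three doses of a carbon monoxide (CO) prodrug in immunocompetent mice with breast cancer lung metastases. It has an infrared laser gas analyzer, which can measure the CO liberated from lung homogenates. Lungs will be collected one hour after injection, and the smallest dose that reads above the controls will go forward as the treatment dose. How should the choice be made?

A lung reading alone should not eliminate a dose. In such mice, intravenous CO-116 can slow tumor growth with no measurable one-hour rise by headspace gas chromatography, probably because naturally varying body CO masks a small addition. A different analyzer would still see that background, so check that its readings track tumor response before relying on them. The best working approach is to compare each dose with its matched CO-depleted product, imaging tumors weekly and monitoring weight. Advance the lowest tolerated dose that convincingly slows growth, even if lung CO stays flat.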